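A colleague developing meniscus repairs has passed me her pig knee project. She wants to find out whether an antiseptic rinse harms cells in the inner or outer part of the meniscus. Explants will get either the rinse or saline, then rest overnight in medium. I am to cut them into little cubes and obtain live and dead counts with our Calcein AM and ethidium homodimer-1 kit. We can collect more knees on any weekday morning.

Meniscus is tightly packed collagen, much like the disc's outer annulus. In that tissue, small healthy cubes can appear only a few percent viable because calcein misses live cells while ethidium keeps working. Collagenase pretreatment brings the reading to around 90%, probably by improving dye access. The evidence is narrow and comes from bovine discs, so I have to test whether it carries over.

My essential control is therefore same-morning meniscus from both zones. Dead tissue alone would pass even if the green dye never got in. My pilot will go like this.

1. Starting two days early, I will kill one meniscus by snap-freezing in liquid nitrogen and thawing at 37°C twice, then heating in PBS for 24 hours at 56°C.
2. I will trim fresh and killed tissue into bone-free cubes of 3–5 mm, sorted by zone.
3. Half will receive 1 mg/mL Collagenase P in serum-free, high-glucose DMEM at 37°C for an hour. The rest will get medium alone.
4. Each cube will then spend an hour at 37°C, shielded from light, in 1 mL of serum-free DMEM with Calcein AM at 6.3 µM and ethidium homodimer-1 at 0.8 µM.
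5. I will rinse twice, coverslip in PBS and take confocal images at once, using one set of settings chosen from live and killed tissue together.
6. Avoiding damaged edges, I will score at least three fields per cube as 100 × green/(green + red).

I am looking for more than about 85% in both fresh zones, almost zero in killed cubes, and no drop in their red counts after digestion. If undigested fresh cubes pass, the enzyme is unnecessary. If only digested ones pass, both treatment groups get digested. If neither passes, I keep working on penetration before saying anything about the antiseptic.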